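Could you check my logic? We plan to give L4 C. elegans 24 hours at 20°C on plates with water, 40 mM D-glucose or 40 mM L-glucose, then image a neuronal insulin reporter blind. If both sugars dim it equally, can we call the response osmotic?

Your conclusion rests on a close copy of the treatment doing only one thing. If a comparator has activity of its own, subtracting it removes real effect too. Immune cells in gels can drift outward even in supposedly uniform attractant, possibly because a weak gradient remains, so subtracting that control understates their directed movement.

Your copy, L-glucose, escapes metabolism but keeps glucose's chemical reactivity. Anything both sugars do would cancel, and you would credit it to osmolarity.

In fact, at 40 mM both lower a neuronal insulin reporter while sorbitol does not, so a tie cannot be read as osmotic. Keep L-glucose to test metabolism, and include 40 mM sorbitol from the start. Compare each glucose directly with it, and favor osmolarity only if all three act alike.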